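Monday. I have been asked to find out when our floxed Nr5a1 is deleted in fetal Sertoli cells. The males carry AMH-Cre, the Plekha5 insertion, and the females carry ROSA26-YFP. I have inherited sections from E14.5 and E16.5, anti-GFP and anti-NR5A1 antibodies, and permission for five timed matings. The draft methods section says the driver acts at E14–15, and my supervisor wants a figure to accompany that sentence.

A quick stain of these sections could appear to confirm E14–15 while missing onset by two days or more. That published date is only an upper bound. This line can label essentially every Sertoli cell by E12.5, with NR5A1 lingering until about a day later.

So my matings go to E11.5, E12.5 and E13.5, and I will sex the youngest embryos by PCR. I also need Cre-positive reporter controls with wild-type Nr5a1. Since SOX9 and AMH may fade, I will identify cells by GATA4 and cord position, omitting PAX8-positive rete. Leydig cells will show whether NR5A1 staining worked.

For each embryo I will score the fraction of Sertoli cells with YFP, then the fraction of those without NR5A1. PCR on sorted fetal YFP-positive cells will confirm excision. Each transition gets its own interval, and if E11.5 is already fully labeled, I can only write "by E11.5."

Early activity is thinly documented and labs report mixed results, so I must check it in our colony.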